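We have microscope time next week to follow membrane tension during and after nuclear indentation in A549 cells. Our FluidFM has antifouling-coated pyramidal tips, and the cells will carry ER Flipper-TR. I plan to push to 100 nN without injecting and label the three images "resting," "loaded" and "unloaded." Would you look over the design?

Rename the third image "after withdrawal," and expect its envelope and ER lifetimes to exceed the loaded ones. Extracting a pyramid seems to stress the membranes again, even with a coated tip and no injection.

Add sharpened cylinders of matching stiffness and use those to study recovery. They avoid the extra rise and focus the load near the tip. They can also show cytoskeletal drug effects that you would miss with pyramids.

Begin with a force series at 1 µm/s, expecting puncture near 50–100 nN for pyramids and 10–50 nN for cylinders. Then settle on one hold time and one retraction speed. Acquire at baseline, across the hold, directly after retraction and five minutes on.

Fit a two-exponential reconvolution, holding the short component constant within each image. Track the long component in the envelope, ER and contact site, since the loaded envelope alone looks similar with either shape. Compute loaded minus resting, and first retracted minus last loaded.

Include untouched and continuously indented cells to measure drift and creep. The effect has little testing across cell lines, so spend your first session measuring its size and duration.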